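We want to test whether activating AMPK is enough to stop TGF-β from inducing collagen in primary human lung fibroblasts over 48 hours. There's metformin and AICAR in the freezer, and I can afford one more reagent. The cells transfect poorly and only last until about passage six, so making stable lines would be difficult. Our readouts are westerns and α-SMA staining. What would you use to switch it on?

I'd buy MK-8722. It activates both β1 and β2 AMPK complexes directly, without needing energy stress or transfection. Compound 991 is a good substitute if it's cheaper, whereas A-769662 favours β1 and has more off-target problems at working doses.

First, try 0.1, 0.3, 1 and 3 µM in your actual treatment medium, since serum binding changes potency. Blot phospho-ACC Ser79 and total ACC at 1 and 48 hours, and take the lowest dose giving strong, sustained phosphorylation without cell loss, probably around 1 µM. From a few micromolar upwards, MK-8722 can cause energy stress even in cells that look healthy, which would undermine your sufficiency claim. The threshold may differ in fibroblasts, so blot AMPK phospho-Thr172 too if you have the antibody. Aim to keep it near baseline, as a rise suggests stress without proving it.

For the experiment itself:

- Rest nearly confluent cells overnight in 0.5% serum, pretreat for an hour, then add 2 ng/mL TGF-β1.
- Run vehicle, activator, TGF-β and the combination with matched DMSO, ideally in three donors at passages three to five.
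- Include 50 µg/mL fresh ascorbate so collagen folds and is secreted properly, and renew everything at 24 hours.
- Blot collagen I in both the cell layer and medium, so altered secretion isn't mistaken for altered production. Add α-SMA and phospho-ACC, and normalise lysates to total protein and medium to cell number.
- Count nuclei in your α-SMA images, because slower growth can look like protection.

Use AICAR at 0.5 mM as supporting evidence, since it activates AMPK through a different site. Choose nucleoside-free medium, as adenosine competes with its uptake. I'd leave metformin out, because the millimolar doses usually needed inhibit complex I and could lower collagen independently of AMPK.

If collagen falls over the same low doses that raise phospho-ACC, and AICAR agrees, you have good pharmacological evidence for sufficiency. If MK-8722 sustains phospho-ACC but collagen still rises, activation probably isn't enough under these conditions, even if AICAR or a higher dose works.

When money allows, confirm any suppression with AMPKα1/α2 siRNA, which often enters fibroblasts that resist plasmids. Compound C is too unselective to substitute. If a neighbour can give you constitutively active AMPK adenovirus and a control virus, that offers a genetic test without stable lines.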